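Can a correct average support a wrong conclusion? People watching their own hand and a rubber one being stroked may feel that they own both and are touched on both. Put a left rubber hand beside a right real one, and ownership fades while touch persists. A merged questionnaire score suggests that little happened.

Fracture forecasting has a similar weakness. The Canadian FRAX tool gives one weight to any previous break, although an old, clinically diagnosed spinal fracture signals more danger than most. Those patients receive too reassuring a forecast. Each summary lets ordinary entries tone down exceptional ones.

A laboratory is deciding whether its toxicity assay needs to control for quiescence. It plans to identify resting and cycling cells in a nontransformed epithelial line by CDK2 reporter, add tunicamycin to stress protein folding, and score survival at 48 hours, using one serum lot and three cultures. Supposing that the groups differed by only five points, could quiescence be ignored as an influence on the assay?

The inference rests on one figure representing every initially cycling cell. If those cells diverge, the figure will understate what happens to the most vulnerable. They do diverge under stress: depending on the treatment, roughly a fifth to nine tenths become quiescent and survive better. Those still cycling are the spinal-fracture patients, filed with a safer crowd. With 90% converting and fully protected, five points would conceal a gap of 50, and the laboratory would overlook a major influence.

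A small difference between pretreatment groups thus cannot rule out protection. The laboratory should go on measuring CDK2 in cells and their descendants throughout exposure, then report the share and survival of already quiescent, converting and persistently cycling lineages. Reporter drops immediately before death should not count as conversion. It should also test p21-knockout cells, which lack spontaneous quiescence, alongside wild type. Greater losses in tunicamycin, beyond any in vehicle, would argue that quiescence matters.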